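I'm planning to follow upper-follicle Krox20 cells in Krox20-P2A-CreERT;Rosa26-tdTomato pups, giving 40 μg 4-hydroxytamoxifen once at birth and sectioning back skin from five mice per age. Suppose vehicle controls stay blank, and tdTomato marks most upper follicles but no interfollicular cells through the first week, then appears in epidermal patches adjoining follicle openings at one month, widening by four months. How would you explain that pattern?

What catches my eye is the delay before any interfollicular label appears, because it bears on when those cells were marked. Could lingering drug have labelled epidermal cells that switched on Krox20 later? A single dose of 4-hydroxytamoxifen should act mostly within the first few days, and tdTomato becomes visible within a day or two of recombination. Directly labelled epidermal cells should therefore have shown up during that first week. Later recombination without drug would also appear in the vehicle controls, and those are blank.

That leaves inheritance of the label, and the geography agrees. The patches begin beside follicle openings and then widen, as you would expect if cells moved out and kept dividing. Epidermis turns over in roughly one to a few weeks, so patches still growing at four months imply a long-lived source.

I would conclude that neonatal upper-follicle Krox20 cells include progenitors whose descendants move into the interfollicular epidermis and contribute increasingly to it during normal growth and maintenance.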